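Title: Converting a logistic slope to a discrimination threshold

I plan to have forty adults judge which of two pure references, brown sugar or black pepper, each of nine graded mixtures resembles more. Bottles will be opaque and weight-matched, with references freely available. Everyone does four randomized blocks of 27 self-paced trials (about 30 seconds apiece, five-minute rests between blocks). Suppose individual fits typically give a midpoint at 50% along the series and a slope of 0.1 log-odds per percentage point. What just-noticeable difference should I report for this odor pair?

Let's do the conversion first. Our curve says that the log-odds of answering "pepper" equal 0.1 times the distance from the midpoint. The 75% point has log-odds of ln 3, or about 1.10, so it lies 11 percentage points above the midpoint. The 25% and 75% points are therefore near 39% and 61%.

Now suppose that number turned out wrong, although the bottles, randomization and fits all looked fine. Working backwards, we would suspect the pooling of four blocks, because a smooth average curve can hide declining sensitivity. Could an hour of sniffing the same odors do that? Adaptation certainly occurs, but we have brief sniffs about 30 seconds apart and a five-minute rest after every 13 or 14 minutes, allowing substantial recovery. Participants can also recalibrate against the references. To move our answer from 11 to 15, the fresh slope would have to be about 0.1 and the session average about 0.07, implying a loss of roughly half by the end. Conversely, a fresh threshold of 8 would need a starting slope near 0.14. Declines that large are unlikely with this pacing. Even a drift from 0.11 to 0.09 only moves the threshold from 10 to 12.

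We might also suspect unequal adaptation to the two odors, which would shift the midpoint over time and flatten the pooled curve. But our curve already has a spread equivalent to a standard deviation of roughly 18 points, so a drift of five points would barely widen it. Fitting by block would reveal either effect using the data we already collect.

We should report a just-noticeable difference of about 11 percentage points of mixture composition, defined as half the interval between the 25% and 75% points. We would calculate ln 3 divided by the slope for each participant and give the median and its interval.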